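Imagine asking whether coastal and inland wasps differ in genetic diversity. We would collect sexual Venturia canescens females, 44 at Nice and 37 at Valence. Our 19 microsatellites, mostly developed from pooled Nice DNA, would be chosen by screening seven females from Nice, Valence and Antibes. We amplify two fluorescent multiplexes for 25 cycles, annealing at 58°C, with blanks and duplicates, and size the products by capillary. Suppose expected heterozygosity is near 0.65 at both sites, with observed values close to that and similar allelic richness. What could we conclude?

I start with the wasps: sexual females are diploid, so I have 88 and 74 gene copies per locus, enough to capture all but rare alleles. Marker selection then leaves some variation behind. Developing loci from Nice DNA could favour diversity there, but the screen includes Valence, and variable microsatellites usually stay variable across conspecific populations this close. Alleles absent from the seven screened females still get scored later, so I expect little bias.

At PCR, an allele with a mismatched primer site could vanish, making a heterozygote look homozygous in both duplicates. Could that hide greater diversity at Valence? A null frequency of 10% would put observed heterozygosity roughly 0.12 below expected. With the two close at both sites, nulls are too scarce to conceal much. Losing long alleles during amplification, or merging neighbouring peaks during sizing, would leave a similar deficit.

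I would conclude that these two sexual populations have similar, fairly high microsatellite diversity, with no evident inbreeding and genotype proportions consistent with random mating. They could still carry different alleles or frequencies, and with one site per habitat, the finding describes Nice and Valence rather than coastal and inland wasps generally.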